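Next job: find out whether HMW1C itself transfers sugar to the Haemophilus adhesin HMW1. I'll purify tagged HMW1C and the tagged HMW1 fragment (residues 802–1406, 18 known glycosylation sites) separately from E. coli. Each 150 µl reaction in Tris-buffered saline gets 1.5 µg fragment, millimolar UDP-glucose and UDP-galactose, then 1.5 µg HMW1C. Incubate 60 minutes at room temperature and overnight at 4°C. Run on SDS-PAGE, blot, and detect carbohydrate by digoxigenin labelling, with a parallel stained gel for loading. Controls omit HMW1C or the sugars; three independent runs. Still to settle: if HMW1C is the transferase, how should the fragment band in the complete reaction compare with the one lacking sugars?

I'll start with the state of the substrate. The fragment is made in E. coli without HMW1C, so its sites should be empty. At roughly 65 kDa, 1.5 µg is about 23 pmol, giving around 400 pmol of sites. Millimolar donor in 150 µl supplies at least 150 nmol, so sugar is in large excess. Added hexoses carry neighbouring hydroxyl groups that periodate can oxidise, which makes them suitable for digoxigenin labelling.

I do notice that there is about one enzyme molecule per fragment. Could labelling depend on that generous dose? Its extent could, and with an overnight incubation even a slow enzyme would look effective. That prevents a claim about catalytic efficiency, but extra enzyme cannot create covalent transfer from a protein with no such activity. For the dose to mislead me about identity, a contaminating E. coli enzyme would have to copurify and glycosylate this foreign fragment, which seems unlikely.

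I also wonder about background from nucleotide sugar or from the protein itself. Electrophoresis removes free donor, and the two omission controls would expose nonspecific labelling. Since HMW1C is fairly close to the fragment in size, I would use the stained gel and the lane lacking enzyme to assign the bands.

If HMW1C is the transferase, I expect a clear carbohydrate signal on the fragment in the complete reaction, and little or none without sugars, despite similar protein loading. The lane without HMW1C should also be negative. The modified fragment may run slightly higher or more broadly, since one hexose at each of 18 sites adds about 3 kDa and two add about 6 kDa. Partial occupancy could make that shift hard to see, so the difference in labelling is the deciding result.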